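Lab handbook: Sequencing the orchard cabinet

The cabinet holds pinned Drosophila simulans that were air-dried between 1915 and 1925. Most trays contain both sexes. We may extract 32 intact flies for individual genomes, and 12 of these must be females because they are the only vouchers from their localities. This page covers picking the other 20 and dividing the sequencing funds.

A budget that saves its spare reads for the smallest flies will probably back the wrong specimens. Weak libraries are likelier among the heavier females, possibly because slow drying prolongs decay.

1. Fill the 20 places with males. Preservation appears to matter more than mass, and a 1 mg fly can suffice. Each supplies only one X, at half depth.
2. Earmark most of the reserve for females. Allow for 12 × (1/3 to 1/2) + 20 × 1/10, or six to eight weak libraries.
3. Incubate whole flies, unshaken to protect the vouchers, in lysis buffer with proteinase K at 56°C for two hours.
4. Start with a shallow run of paired 50 bp reads, since fragments are short. Rebalance on insert length, mapping and duplication.
5. Compare autosomal quality by sex within trays. The pattern rests on little evidence, and not every lab sees it.
6. Top up finished genomes below 10× or 80% breadth if unique molecules remain. For those still weak, count the commonest base as one allele, because heterozygote calls will be unreliable.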